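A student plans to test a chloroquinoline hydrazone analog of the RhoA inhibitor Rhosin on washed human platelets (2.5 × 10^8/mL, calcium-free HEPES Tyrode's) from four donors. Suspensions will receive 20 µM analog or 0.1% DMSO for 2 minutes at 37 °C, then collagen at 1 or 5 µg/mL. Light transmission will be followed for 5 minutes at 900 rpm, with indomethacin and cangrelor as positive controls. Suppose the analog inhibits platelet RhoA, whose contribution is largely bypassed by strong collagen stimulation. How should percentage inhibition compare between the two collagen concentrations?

A lipophilic chloroquinoline can enter membranes, so reduced aggregation might suggest platelet damage. However, 20 µM for two minutes is a modest exposure, and substantial damage should impair responses to both collagen concentrations. It would poorly explain inhibition that stronger stimulation overcomes.

Percentage inhibition should therefore be clearly greater at 1 µg/mL collagen, where aggregation depends on amplification through RhoA, secreted ADP and thromboxane. At 5 µg/mL, stronger GPVI and calcium signalling largely bypasses RhoA, so aggregation should approach the DMSO control, itself indicating that the platelets remain functional. She should calculate inhibition against each donor's vehicle response at the same collagen concentration and compare the paired values.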